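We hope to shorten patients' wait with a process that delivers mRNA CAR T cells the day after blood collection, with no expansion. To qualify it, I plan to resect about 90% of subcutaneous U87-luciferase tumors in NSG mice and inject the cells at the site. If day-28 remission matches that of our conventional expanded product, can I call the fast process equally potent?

No. Unexpanded human T cells wipe out most or all of these remnants without a CAR, so your fast product could pass with a useless receptor. Expect graft-versus-host disease, occasionally fatal, in those responders.

Give each process its own mock and irrelevant-CAR controls, all from one donor. For the benchmark, activate and expand cells for about five days, with mRNA added the day before injection. Dose at surgery (day 0) and on day 5, image repeatedly over days 2–8, and compare each product's log bioluminescence with its own controls. Carry on imaging for relapse and delayed regression.

Is this sure to work? You can count on heavy background clearance, including roughly half of tumors with expanded controls. Early burden does distinguish expanded cells bearing three mRNA CARs from that background. For unexpanded cells the window isn't established, so there it is only worth trying.

Before the full experiment, randomize mice with matched remnants to saline or next-day mock cells at your intended donor and dose, and image through day 28 to see when and how often they regress.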